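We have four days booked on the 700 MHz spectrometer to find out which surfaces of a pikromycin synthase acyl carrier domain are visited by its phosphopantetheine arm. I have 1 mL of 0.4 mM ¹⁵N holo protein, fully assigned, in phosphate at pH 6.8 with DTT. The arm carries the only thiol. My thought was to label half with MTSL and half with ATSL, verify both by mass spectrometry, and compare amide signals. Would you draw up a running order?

Plan on measuring a single MTSL sample twice, before and after ascorbate reduction. The two forms differ by one hydrogen atom, which gives you the best chance of identical arm motion.

ATSL is different enough that it can restrain the arm in two slowly exchanging states, possibly docked on the surface. Your mass check would pass, yet the amides nearest the label could each give two peaks. Taking either as the reference would make those intensity ratios about twice what they should be, and the distances too long. How widely this happens is unknown, because the evidence covers one protein.

**Before the booking**

1. Take a holo HSQC for comparison.
2. Remove all DTT, then incubate with tenfold excess MTSL at 20 °C for 16 hours.
3. Separate free label by size exclusion and verify the mass.

**At the spectrometer**

4. Acquire everything you need from the paramagnetic state. For amide proton R₂, begin with delays around 0, 8, 16 and 24 ms and tune them to the decay.
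5. Pipette a fivefold excess of ascorbic acid into the same sample. For 500 µL at 0.4 mM, that is 5 µL of 200 mM stock. Allow two hours at 25 °C. Neither DTT nor TCEP will serve, since both release the label.
6. Measure the pH again and make sure that the bleached peaks are back and no longer growing. Then rerun step 4.

**At your desk**

7. Count the reduced sample's peaks against holo and compute Δδ = √(0.5ΔδH² + 0.1ΔδN²). Shifts should be small, around 0.1 ppm or less. Doubling disqualifies a reference even without ZZ-exchange cross-peaks, which can miss very slow exchange.
8. Backbone shifts say little about arm mobility. Should docking seem likely, isotope-label the arm by co-expression with a phosphopantetheinyl transferase and compare its two amides' ¹⁵N relaxation with holo.
9. Map Γ₂ = R₂(paramagnetic) − R₂(reduced) onto the structure. Bleaching shows only a passing approach within about 10 Å, and even a free arm can broaden amides within about 12 Å of its serine.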